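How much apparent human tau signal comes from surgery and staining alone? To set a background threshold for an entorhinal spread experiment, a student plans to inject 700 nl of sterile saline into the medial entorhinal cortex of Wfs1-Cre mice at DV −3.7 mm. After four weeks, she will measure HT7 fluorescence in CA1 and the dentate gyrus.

A hasty reading would blame any dentate fluorescence on tau misdirected by the deep injection. That happens when these mice receive Cre-dependent P301L tau: DV −3.7 labels the dentate, and −3.3 is needed to favor CA1.

Measured fluorescence, however, equals background plus signal from human tau. Saline encodes no tau, so the second term is zero at either depth, and fluorescence equals background. She should inject as planned, keep staining and imaging settings constant, and set each region's threshold from its own readings.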